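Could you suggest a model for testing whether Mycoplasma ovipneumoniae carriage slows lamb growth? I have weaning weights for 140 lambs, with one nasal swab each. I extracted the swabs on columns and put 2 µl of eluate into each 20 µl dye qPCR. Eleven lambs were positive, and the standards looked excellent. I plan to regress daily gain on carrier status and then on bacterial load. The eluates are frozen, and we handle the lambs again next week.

Establish carrier status before fitting anything. Column-purified nasal DNA can block qPCR, which clean standards will not reveal. Your eleven could become several times as many, and carriers mislabelled as uninfected could hide a growth effect.

1. Retest all 140 eluates, especially the negatives, both as they are and at 1:10 (5 µl plus 45 µl of water). Score a lamb positive if either reaction gives the expected melt peak.
2. Swab the nasopharynx next week and test those extracts likewise. Guide a long swab ventromedially through one nostril, using the distance to the inner corner of the eye for depth. This site yields more target, less background DNA and less inhibition. Nasal testing can overlook most carriers even with dilution.
3. Quantify total DNA. Roughly 200 ng per reaction is a warning, although that cutoff is unvalidated and background DNA is only a suspected cause.
4. Compute ΔCq = Cq(1:10) − Cq(undiluted). It should match the magnitude of your standard curve's slope, about 3.3. Clearly lower values mean inhibition.
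5. Tally lambs positive only when diluted against those positive only when undiluted to choose a working dilution. ΔCq alone omits the worst affected samples.
6. For inhibited extracts, multiply the diluted well's copy estimate by ten. Check with another dilution or a spiked control that inhibition has cleared.
7. Verify some positives and negatives by conventional 16S or nested rpoB PCR with sequencing, since related mycoplasmas can produce 16S bands.

Then regress gain on nasopharyngeal status and corrected load, noting the later sampling date. Treat the nasal results as detectable shedding at weaning.

The size of the benefit is poorly established across kits and assays. If your pairs differ by about 3.3 cycles and no negatives turn positive, keep the undiluted results.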